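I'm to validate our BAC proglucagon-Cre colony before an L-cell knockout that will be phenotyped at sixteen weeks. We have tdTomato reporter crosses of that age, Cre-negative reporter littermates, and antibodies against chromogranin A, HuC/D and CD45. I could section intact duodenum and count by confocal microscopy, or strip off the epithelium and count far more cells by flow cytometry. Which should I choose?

Reporter leak is the obvious worry, but the Cre-negative littermates will reveal any.

What bothers me more is that a single promoter will decide what we call an L cell. Markers often look exclusive only because nobody has examined the neighbours, whose properties then get assigned to the favoured cell. In early zebrafish embryos, cxcr4b staining taken for progenitors of the habenulae, paired brain structures, mostly belongs to the adjacent pineal. Mutants lacking those progenitors can pass as normal.

My neighbours are in the villus core, and stripping the epithelium would throw them away. I'd get a precise overestimate of specificity. In fact, this driver does recombine in hormone-negative mesenchymal cells there. They appear after birth, for unsettled reasons, and can apparently drive polyps when Lkb1 is deleted.

Sections, then, and new antibodies, because my endocrine, neuronal and leukocyte markers would only tell me what those cells aren't. I need GLP-1, vimentin and α-smooth muscle actin, the last two together because some cells stain for one and some for the other. I'll take stacks through many villi, since labelling is clustered, and score the lamina propria as a primary compartment. For each mouse I'll report the fraction of villi with labelled cores, and calculate specificity as labelled GLP-1 cells over all labelled cells, stroma included.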